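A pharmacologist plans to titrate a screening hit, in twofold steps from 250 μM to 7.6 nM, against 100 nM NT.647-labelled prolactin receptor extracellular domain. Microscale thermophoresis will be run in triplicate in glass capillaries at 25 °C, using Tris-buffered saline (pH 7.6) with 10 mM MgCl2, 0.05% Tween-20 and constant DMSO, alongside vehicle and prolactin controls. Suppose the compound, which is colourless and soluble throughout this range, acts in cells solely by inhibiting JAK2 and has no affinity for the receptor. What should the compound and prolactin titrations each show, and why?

Microscale thermophoresis follows the fluorescence of a labelled molecule as an infrared laser creates a small temperature gradient. Binding alters that molecule's size, charge, hydration or dye environment, so the normalised fluorescence changes with the fraction bound. JAK2 associates with the receptor's cytoplasmic region, and neither is present in this assay.

The compound should therefore give a flat titration, matching vehicle within noise from 7.6 nM to 250 μM, with no Kd to fit. Could it mimic binding by affecting the dye? It would need to absorb or emit in the far red, aggregate, or associate with the label itself. A colourless, soluble compound in 0.05% Tween-20 is unlikely to do any of these, and constant DMSO removes any solvent trend.

Prolactin binds the extracellular domain directly and should give a saturable, sigmoidal curve, with a Kd roughly in the nanomolar range, fitted with allowance for ligand depletion at 100 nM receptor. That response confirms that the labelled receptor is functional, supporting the conclusion that the compound does not bind this domain.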